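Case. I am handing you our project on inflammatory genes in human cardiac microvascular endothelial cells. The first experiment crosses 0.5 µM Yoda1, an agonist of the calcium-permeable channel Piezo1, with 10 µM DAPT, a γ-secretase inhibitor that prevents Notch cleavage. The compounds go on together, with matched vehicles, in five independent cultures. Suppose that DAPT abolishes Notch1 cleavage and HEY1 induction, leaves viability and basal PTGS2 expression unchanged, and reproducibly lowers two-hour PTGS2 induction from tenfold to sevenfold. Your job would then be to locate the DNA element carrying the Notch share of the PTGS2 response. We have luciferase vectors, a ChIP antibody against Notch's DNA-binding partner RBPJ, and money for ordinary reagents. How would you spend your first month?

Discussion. The tempting start is RBPJ ChIP and promoter deletions, so let's see whether the drop from tenfold to sevenfold really implies a DNA element. Noise is unlikely given five reproducible cultures. Toxicity and a shifted denominator also fall away, since viability and basal PTGS2 are unchanged. Adding the compounds together might have let some Notch signal escape, but cleavage and HEY1 induction were abolished.

What we haven't established is that both groups received the same stimulus. PTGS2 is, from general knowledge, a strongly calcium-responsive immediate early gene. If DAPT modestly reduced calcium entry, whether directly or through a γ-secretase substrate at the membrane, we would get exactly this result. HEY1 cannot reassure us, because it would disappear with Notch blockade whatever the channel did. Nor can basal PTGS2, measured without the agonist.

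Even a real Notch contribution need not involve RBPJ, since endothelial Notch1 cleavage also has effects at cell junctions that require no transcription. These are only risks, but mapping would not readily expose them. RBPJ can occupy DNA without active Notch, and deleting a calcium-responsive element could remove a reporter's DAPT sensitivity. We could convincingly map the wrong thing.

So I would spend the first week measuring Yoda1-evoked calcium with an ordinary indicator dye, using your four conditions and simultaneous addition, and comparing both peak and sustained signals. A few lower Yoda1 doses, read for calcium and PTGS2, would tell us whether any reduction is large enough to explain your thirty percent.

The remaining weeks would go to repeating your experiment after RBPJ knockdown, with loss of HEY1 inducibility confirming that it worked. I would compare expression levels as well as fold changes, because removing RBPJ can lift basal repression. If DAPT still removes the same share, an RBPJ element is very unlikely to carry it.

I am unsure that this element exists, so I would clone nothing this month. ChIP and luciferase begin in month two if calcium is unchanged and the DAPT effect requires RBPJ. If calcium falls enough, we study that instead.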